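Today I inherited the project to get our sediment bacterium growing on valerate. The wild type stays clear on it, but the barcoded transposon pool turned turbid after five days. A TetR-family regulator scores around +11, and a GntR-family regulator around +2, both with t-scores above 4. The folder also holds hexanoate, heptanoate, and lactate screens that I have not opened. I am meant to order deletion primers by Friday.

That +11 tells me the TetR mutants beat cells that were sitting still. Over five days, they could have done so while growing miserably. If another repressor holds back a different stretch of the pathway, no single insertion would reveal how well the fully released pathway works.

So the unopened screens come first. I will check the GntR gene, and any other regulator above 1 with a t-score above 4, for strong enrichment on hexanoate or heptanoate and none on lactate. Then I will look next door for catabolic genes that score negatively in the same conditions. Activation genes under one regulator and oxidation genes under the other would make a persuasive pair.

If GntR holds up, Friday's order covers the TetR deletion, the GntR deletion, and the double, all in frame. A flat curve for the GntR single will not cancel the double.

The precedent is slim, so replicated curves against the wild type on all three fatty acids will decide. I will keep the double only if it outperforms the singles.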